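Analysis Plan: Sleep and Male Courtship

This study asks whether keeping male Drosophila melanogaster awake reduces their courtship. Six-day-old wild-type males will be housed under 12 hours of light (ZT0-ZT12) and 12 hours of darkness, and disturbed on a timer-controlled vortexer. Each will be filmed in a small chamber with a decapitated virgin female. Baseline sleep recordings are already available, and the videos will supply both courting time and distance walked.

Primary exposure. We will shake males from ZT12 to ZT4 for 15 seconds per minute. The schedule is the most consequential choice, because stopping at dawn after 12 hours tends to leave courtship intact, whereas 16 hours should suppress it strongly. Support for this expectation covers few conditions, so we will first pilot our strain and chambers.

Controls. One group will remain undisturbed. Another will be shaken from ZT20 to ZT4 for 30 seconds per minute. Its mechanical exposure equals that of the primary group, since 8 × 30/60 and 16 × 15/60 both give four hours. The shared endpoint gives both equal time to recover. We will randomize 24 males to each group and start ten-minute recordings at ZT4.5.

Main contrasts. A blinded observer will calculate the percentage of time each male courts. We will compare the 16-hour group with each control, reporting mean differences and bootstrap 95% confidence intervals. A deficit against undisturbed males alone shows only that the treatment matters. A substantial deficit against the eight-hour group as well will implicate prolonged sleep loss. Similar deficits in both shaken groups will leave mechanical stress as a possible explanation.

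Secondary schedules. We will also run ZT12-ZT0, ZT16-ZT4 and ZT8-ZT0 at 15 seconds per minute, expecting little change, a reduction and a severe reduction, respectively. Each will be tested 30 minutes after stopping, alongside undisturbed males. Window placement and test hour change together, so we will not claim to distinguish them.

Supporting checks. In parallel flies, we will calculate sleep lost and subsequent rebound against the corresponding baseline hours. Loss without rebound will not be taken as evidence of high sleep need. Walking records will show whether deprived males remain mobile, although some slowing is anticipated.

Reporting. Every conclusion will name its schedule and apply to males only. Normal courtship after ZT12-ZT0 will not be presented as evidence that sleep loss has no effect.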